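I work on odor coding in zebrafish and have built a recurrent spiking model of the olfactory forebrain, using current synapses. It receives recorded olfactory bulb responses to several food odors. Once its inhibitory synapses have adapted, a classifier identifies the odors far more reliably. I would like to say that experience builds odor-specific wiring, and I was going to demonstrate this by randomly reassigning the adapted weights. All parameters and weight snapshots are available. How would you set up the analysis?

Reassignment could wreck decoding even if odor-specific wiring is unnecessary. Adapted inhibition is tailored to each cell's drive, and mixing it up can destabilize the circuit. Your claim needs to survive a comparison with random wiring at the same overall balance.

First, divide mean inhibitory charge per spike by mean excitatory charge per spike to obtain g, both before and after adaptation. Next, generate a network from the original weight distribution, since drawing from the adapted one would recreate the reassignment problem. Multiply its inhibitory weights by g_after/g_before, freeze it, and present identical bulb responses.

Check whether it fires like the adapted model in rate, irregularity, pairwise correlation and variance captured by the top principal components. If it does not, vary g until those agree.

Finally, train separate classifiers and score unseen trials across seeds. The ratio (adapted − matched)/(adapted − original) measures the gain left unexplained by balance, and it can be close to zero. Argue for learned wiring only if an advantage persists with comparable dynamics. Try closely related odor mixtures too, as harder discriminations may need more structure.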